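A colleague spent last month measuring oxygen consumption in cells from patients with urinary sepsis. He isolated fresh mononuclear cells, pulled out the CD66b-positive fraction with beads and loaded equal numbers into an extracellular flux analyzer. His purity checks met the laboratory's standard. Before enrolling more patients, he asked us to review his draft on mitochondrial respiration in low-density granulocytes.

Most people would start by confirming CD66b purity, perhaps adding a second pass over the magnet. Neither establishes lineage. Septic blood can contain CD14⁺CD15⁻ monocytic cells with low CD66b, which may be captured again and will still score as positive. Because monocytes rely more on mitochondria than mature neutrophils do, a minority could account for a disproportionate amount of respiration.

Our main request is that he add CD14 staining before and after every selection. He should view it against CD66b on live singlets, leave monocytes inside the scatter gate and set positivity with fluorescence-minus-one controls. Each patient then gets separate figures for CD66b-high CD14⁻ and CD66b-low CD14⁺ cells. To support his granulocyte claim, he should repeat the assay after sorting the former, or after CD14 depletion verified by restaining.

The completed runs should be described as measurements of CD66b-enriched mononuclear fractions that may contain both lineages. Support for this overlap is limited and its usual extent is unknown, so only his own staining can show how much it matters.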